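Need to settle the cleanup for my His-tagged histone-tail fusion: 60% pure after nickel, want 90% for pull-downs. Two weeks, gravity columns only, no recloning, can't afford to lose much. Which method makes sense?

I'd use cation exchange on SP Sepharose Fast Flow. Histone tails are very basic and often bind even with an acidic fusion partner, while most E. coli contaminants flow through.

1. Dialyse a tenth of your pool into 20 mM HEPES, pH 7.0, 100 mM NaCl, 1 mM EDTA, with PMSF added fresh. Keep it cold because tails clip easily, and freeze the rest in aliquots.
2. Load onto about 0.3 mL of equilibrated resin and wash with 10 column volumes.
3. Elute with 200, 300, 400, 600 and 1,000 mM NaCl, three column volumes each. Clipped tails generally elute before the full-length protein.
4. Run everything on a gel, including the flow-through, since tails contribute little A280.
5. Scale up with about 1 mL of resin per 10 mg of protein, pool the clean fractions and dialyse into pull-down buffer.

If it doesn't bind, try 50 mM NaCl in MES at pH 6.0, checking for precipitation. A high A260 suggests bound nucleic acid, so treat with nuclease before adding EDTA.

If the partner is GST or MBP and the contaminants are host proteins, glutathione or amylose resin is simpler, though both retain clipped fusions. Otherwise, fall back on a small cobalt column, after dialysing out imidazole and EDTA. The trial and scale-up should take under a week.

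If you can grow more cells, sarkosyl may improve nickel capture and purity, possibly by unmasking the tag. Mix half the unspun lysate with 0.2% sarkosyl and EDTA-free protease inhibitors for 15 to 18 hours at room temperature, and include 0.2% in its elution buffer. Compare purity and clipping with the untreated half, and dialyse thoroughly before SP or pull-downs.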